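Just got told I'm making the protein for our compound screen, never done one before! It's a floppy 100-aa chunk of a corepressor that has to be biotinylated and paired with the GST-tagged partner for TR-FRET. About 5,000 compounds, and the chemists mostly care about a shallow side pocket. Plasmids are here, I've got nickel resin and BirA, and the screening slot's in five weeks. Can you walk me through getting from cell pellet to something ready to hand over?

Five weeks is enough. Aim for protein by week two and a pilot plate by week three. First check that your construct has both a His tag and an AviTag, which BirA needs.

Sonicate the pellet from 1 to 2 L on ice in 50 mM Tris pH 8, 300 mM NaCl, 20 mM imidazole and protease inhibitors. Spin, bind to nickel, wash, and elute with 250 mM imidazole. If it gets clipped, work faster and colder first. Lysing in 8 M urea and washing that out on the resin is a last resort: if a weak motif fills the side pocket while another anchors the fragment, local structure may position them and might not recover, even though overall binding looks fine. Check any urea prep against a small native batch by competition fluorescence polarization with a side-pocket probe.

Exchange into low-salt Tris, then incubate about 50 µM protein with 1 µM BirA, 150 µM biotin, 2 mM ATP and 5 mM magnesium chloride for an hour at 30 °C. Remove BirA and free biotin by gel filtration, as leftover biotin blocks streptavidin. Confirm labelling by intact mass or a streptavidin gel shift, aiming above 90%.

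Cross-titrate both proteins from about 1 to 300 nM with terbium anti-GST and a streptavidin acceptor. Stay at or below the Kd, and look for Z′ above 0.5 at screening DMSO levels. Test a side-pocket mutant early, because if binding doesn't depend on that pocket, you'll miss the chemists' compounds and need a shorter fragment (or a native prep, if you used urea).

One milligram is ample. Hand over single-use frozen aliquots from one batch, plus unbiotinylated fragment as the inhibition control.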